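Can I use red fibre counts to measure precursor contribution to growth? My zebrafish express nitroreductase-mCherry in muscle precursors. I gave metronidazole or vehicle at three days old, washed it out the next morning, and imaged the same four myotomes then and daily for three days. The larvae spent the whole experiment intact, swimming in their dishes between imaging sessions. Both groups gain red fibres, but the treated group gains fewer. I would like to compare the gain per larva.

Best answer: Yes, that comparison is appropriate.

Red fibres can mislead when ablation is combined with a muscle wound. Injured fibres may then turn red within hours and fade again, probably because they take up mCherry released by dying precursors. That effect needs both ablation and injury. Your larvae were intact throughout, so the injury is missing, and you have no reason to discount new red fibres as uptake.

Go ahead as planned. Using the same imaging settings and threshold, count red fibres in your four myotomes at washout and on the final day. Subtract the first count from the last to obtain one gain per larva. Compare treated and vehicle larvae, and report the difference with a confidence interval. Score blind if you can, and count only elongated fibres, since phagocytes carrying debris can also be red.

You can read the smaller gain as reduced contribution from the labelled precursors during growth. If you also want to state how complete the ablation was, count intact mononucleate precursors and compare with an independent reporter, because the transgene may miss some cells.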